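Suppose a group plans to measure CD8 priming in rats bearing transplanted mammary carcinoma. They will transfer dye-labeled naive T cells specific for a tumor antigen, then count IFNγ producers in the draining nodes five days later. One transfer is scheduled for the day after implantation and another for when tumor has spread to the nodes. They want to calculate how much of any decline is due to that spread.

Start with what is counted:

IFNγ producers = divided cells recovered × fraction of those making IFNγ.

This ignores any undivided producers. Either factor can fall, so each needs its own measurement.

Next, write that fraction as F(tumor age, node status). The planned contrast is F(early, clear) − F(late, invaded). Adding and subtracting F(late, clear) gives:

[F(early, clear) − F(late, clear)] + [F(late, clear) − F(late, invaded)].

Only the second bracket concerns invasion, and the planned groups cannot isolate it. The first cannot be assumed to be zero. In mouse lung melanoma, established nodules can drive division with little IFNγ despite clear nodes, although results differ between labs. In rat carcinoma this is a risk to test.

Therefore add a transfer when tumors are established but have not spread, and estimate F(late, clear) with a noninvasive line, which may also differ in other ways. Keep the five-day interval and screen nodes at harvest. If dividing cells already make little IFNγ in clear nodes, do not assign that part of the decline to invasion.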